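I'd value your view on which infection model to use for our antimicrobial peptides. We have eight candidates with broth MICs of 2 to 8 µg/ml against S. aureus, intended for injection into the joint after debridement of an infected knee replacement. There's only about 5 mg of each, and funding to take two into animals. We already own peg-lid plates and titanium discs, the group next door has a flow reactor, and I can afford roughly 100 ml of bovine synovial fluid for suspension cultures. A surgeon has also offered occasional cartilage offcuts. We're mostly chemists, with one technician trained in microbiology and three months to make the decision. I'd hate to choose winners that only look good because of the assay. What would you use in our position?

I'd choose on killing of established biofilm on your titanium discs in synovial fluid, the closest match to what debridement leaves behind.

First screen all eight for killing in 50% synovial fluid, using 100 µl volumes in polypropylene, since protein binding and proteolysis can reorder broth rankings. Check haemolysis alongside.

Take the best four onto 48 to 72 hour biofilms, treating for 24 hours at roughly 1, 10 and 50 times MIC. Rinse, neutralise carryover, sonicate and count, with untreated and vancomycin controls. Three runs in duplicate at 0.5 ml need at most 1.5 mg per peptide and about 50 ml of fluid overall, if you grow the biofilms in broth.

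Also test those four against microscopic aggregates and visible clumps, since infected joints can contain both and killing may differ. Shake 10⁵ CFU/ml in synovial fluid for about 6 and at least 9 hours, respectively. Timing varies between labs, so check sizes before dosing.

Confirm the finalists against a clinical isolate and check mammalian cell toxicity. Pegs are a fallback if discs prove too variable. Skip the reactor, which consumes too much peptide, and the irregularly supplied cartilage.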